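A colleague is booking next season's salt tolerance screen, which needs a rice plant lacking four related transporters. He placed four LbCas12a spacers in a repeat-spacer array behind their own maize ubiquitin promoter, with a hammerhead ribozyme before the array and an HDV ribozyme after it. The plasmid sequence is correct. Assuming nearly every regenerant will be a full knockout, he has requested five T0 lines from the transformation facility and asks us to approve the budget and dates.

The schedule should wait, because it depends on a knockout rate this vector is unlikely to deliver. Although Cas12a can process the array, ribozymes at the two ends tend to leave only a minority of rice lines biallelic at all targets, even with a strong dedicated promoter.

He should retain the separate Pol II cassettes and reclone the guides as four tandem hammerhead-crRNA-HDV units by Golden Gate assembly. Together, those features can bring four-site biallelic editing close to complete. Neither is enough alone.

The order should then cover at least ln(0.05)/ln(1-f) lines, where f is the fraction biallelic everywhere, for a 95% chance of one usable plant. Supposing his present vector gave an f of 0.2, he would need 14 lines, and five would leave him empty-handed about a third of the time.

Experience with these layouts is mixed across laboratories, so the budget should include measuring f in 30 or more independent lines per vector, using the same spacers. He can confirm the screen dates once amplicon sequencing identifies a complete knockout.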